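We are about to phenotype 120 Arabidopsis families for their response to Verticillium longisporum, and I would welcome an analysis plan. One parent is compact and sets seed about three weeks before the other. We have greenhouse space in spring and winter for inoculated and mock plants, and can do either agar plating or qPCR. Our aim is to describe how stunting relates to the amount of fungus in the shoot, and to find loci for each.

Build the analysis around the difference in maturity. Slow families can be more stunted and also less colonised, so the traits may correlate even if they map apart, with the least damaged families carrying more fungus. A simple plot of symptoms against fungus would conceal the reason.

1. Record days to maturity, D, in mock plants. Infection speeds up slow families most, so inoculated plants give distorted dates.

2. Calculate H as each family's mean inoculated height divided by its mean mock height. This allows for inherited compactness.

3. Measure colonisation, C, as each family reaches first fruit maturity. Invasion of the shoot starts around flowering, so one harvest date would compare different stages. The percentage of plated tips yielding fungus is better for light colonisation, while qPCR separates heavy loads better.

4. Calculate r(H,D) × r(C,D). This is the key step, because it gives the correlation to expect from development alone. If both terms are moderately negative, expect something near +0.3, a loose trend in which choosing the least stunted families mildly favours fungal spread.

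5. Find what is left with the partial correlation, [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], and resample families for an interval. A value near zero is consistent with development explaining the link, but does not demonstrate causation.

6. Include both parents as references in each season, and analyse the seasons separately. Stunting ranks can reverse while colonisation ranks hold.

7. Map H and C separately and compare their loci with those for D. Overlap could mean linkage or pleiotropy. If H gives no repeatable loci, map inoculated height without the genetic dwarfs, and confirm that those loci are absent from the mock plants.

The expected direction rests on limited greenhouse evidence using plating, and the relationship may be weaker with qPCR. Let your own two correlations with D decide what you predict.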